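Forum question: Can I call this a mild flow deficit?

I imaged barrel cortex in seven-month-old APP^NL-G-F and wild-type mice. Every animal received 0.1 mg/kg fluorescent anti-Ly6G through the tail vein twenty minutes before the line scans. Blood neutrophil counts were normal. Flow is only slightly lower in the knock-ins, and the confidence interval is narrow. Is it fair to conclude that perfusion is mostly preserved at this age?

Best answer: Not yet, because your label may have restored some flow. Normal counts do not mean normal adhesion. That dose can lift flow in knock-ins, probably by freeing stuck neutrophils, while wild-types have hardly any to free. A narrow interval cannot reveal this bias.

Reports conflict and low-dose data are scarce, so test it in age-matched mice of both genotypes. Scan the same vessels before injection and across your usual window, with vehicle controls, and use the pre-injection difference as the deficit. Meanwhile, describe your result as measured after anti-Ly6G and probably an underestimate.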